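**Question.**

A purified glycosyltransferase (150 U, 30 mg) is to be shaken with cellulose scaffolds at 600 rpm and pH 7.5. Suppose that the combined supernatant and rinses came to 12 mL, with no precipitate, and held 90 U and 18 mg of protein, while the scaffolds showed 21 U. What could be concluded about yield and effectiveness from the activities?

**Model answer.** Equating a disappearance with binding overstates binding if anything else shares in the loss. Shaking with a carrier can add such a loss by inactivating dissolved enzyme, unseen by a carrier-free control. Yield then looks too high and effectiveness too low, and both must be calculated from protein.

That process would leave inactive protein in the liquid, lowering its specific activity. Here, however, specific activity starts at 150/30 and ends at 90/18, both 5 U/mg. The 12 mg removed accounts for all 60 missing units, so the ordinary activity calculation is valid. Yield is 60/150, or 40%, and effectiveness is 21/60, or 35%.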